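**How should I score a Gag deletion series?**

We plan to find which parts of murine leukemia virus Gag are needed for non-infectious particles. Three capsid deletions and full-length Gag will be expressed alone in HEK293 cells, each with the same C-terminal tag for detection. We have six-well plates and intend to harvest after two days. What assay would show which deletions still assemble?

**Best answer**

Most people would worry about deleting the antibody's epitope, but your shared tag takes care of that.

I'd think harder about the customary approach of pelleting filtered medium, because it infers one process from the bulk amount of material. Any second process feeding that amount will be mistaken for the first. For example, cells entering mitosis can seem to accelerate biosynthesis when weighed, although the extra gain can come from swelling, probably through incoming ions.

For you, budding is the process of interest, and shedding of Gag-laden membrane is the possible second contributor. It would make a defective mutant appear competent, and you would dismiss a region that matters.

HIV-1 Gag lacking its capsid N-terminal domain can produce a strong sucrose-pellet band with no recognizable particles, probably by that route. For your Gag this is only a suspicion, which electron microscopy should settle. Measure pellets and lysates, but also fix producer cells at harvest for thin sections, adding an empty-vector control and using independent transfections. Include the mutants with perfectly normal bands. Assembly should show as spherical buds and free particles resembling your full-length control. If a band has no such structures behind it, image the pellet for rare or irregular particles before deciding whether the region is dispensable.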